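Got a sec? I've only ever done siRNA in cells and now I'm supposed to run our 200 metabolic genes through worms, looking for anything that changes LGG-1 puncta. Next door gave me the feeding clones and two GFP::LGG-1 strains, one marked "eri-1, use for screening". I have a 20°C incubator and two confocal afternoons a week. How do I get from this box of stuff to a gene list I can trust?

Screen in eri-1, which enhances RNAi, at 20°C (it's sterile at 25°C). Seed overnight cultures on NGM with 1 mM IPTG and 25 µg/ml carbenicillin, induce overnight, add synchronized L1s and image L4s about two days later.

Pilot empty vector, gfp, atg-7 and let-363 RNAi first. Then run about 20 clones plus controls per afternoon, counting seam cell puncta blind in ten worms each. That takes five weeks. Image promptly and avoid azide, which can induce puncta.

Sequence hits, repeat three times, and confirm with nonoverlapping clones or mutants. Check the second strain's genotype and retest there, expecting mostly weaker effects if its RNAi is normal. A few may reverse, perhaps because knockdown depth or tissue reach differs, so repeat those in both strains together before dropping them. Extra puncta can mean induction, blocked clearance or aggregation, so finish with a bafilomycin flux test and the G116A reporter, which can't be lipidated.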